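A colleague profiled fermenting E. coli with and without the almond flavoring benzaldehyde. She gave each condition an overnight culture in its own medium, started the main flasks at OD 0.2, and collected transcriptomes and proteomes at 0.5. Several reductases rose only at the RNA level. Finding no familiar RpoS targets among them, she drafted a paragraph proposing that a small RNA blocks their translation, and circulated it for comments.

Reading such a gap as regulation is customary, but it assumes that the protein was made during the experiment. Here 0.2/0.5, or 40%, of the biomass was inherited. Acetaldehyde in her untreated overnight could have driven those reductases above the levels in the treated overnight, which may have cleared its benzaldehyde. The control would then start with a surplus that conceals induction. Matched media allow this reversal, and it needs no RpoS targets. She should measure the reductases in both inocula and resample after about eight exponential doublings before proposing a regulator.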